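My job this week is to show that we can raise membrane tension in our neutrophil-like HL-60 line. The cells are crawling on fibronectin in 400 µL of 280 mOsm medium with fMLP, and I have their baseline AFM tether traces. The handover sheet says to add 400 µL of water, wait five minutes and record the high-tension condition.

That only gets me to 140 mOsm, where these cells can compensate, staying polarized with no measurable gain in force. I need to find the dose that overwhelms them. In separate dishes I will add 400, 800 and 1,200 µL, holding fMLP steady, and pull tethers from the same cells beforehand and five minutes later. The largest addition gives 70 mOsm, where I expect higher force and collapsed fronts. Experience elsewhere is mixed, so my own measurements will decide: I will keep the smallest addition that repeatedly increases force.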